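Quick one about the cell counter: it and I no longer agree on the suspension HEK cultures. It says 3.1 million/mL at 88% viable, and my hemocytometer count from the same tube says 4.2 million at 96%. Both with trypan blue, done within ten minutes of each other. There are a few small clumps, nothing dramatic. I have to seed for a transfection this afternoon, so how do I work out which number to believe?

I'd lean toward the hemocytometer, provided you counted at least 200 cells. Counters often undercount clumps and can score poorly focused live cells as dead. Allow 15 minutes to check:

- Confirm the dilution factors. Many counters already assume 1:1 trypan blue, and the manual count at that dilution is the mean per large square times 20,000.
- Take a fresh sample from a well-swirled flask, pipette gently ten times, stain and load both from the same mix in duplicate. Read within three minutes, since viability falls as cells sit in trypan blue.
- Inspect the counter's marked image. If it misses cells or counts clumps as one, adjust the size limits and declustering. If it marks bright cells or specks as dead, refocus and use spun-down dye.

If the image is scored correctly and its duplicates agree within about 10%, trust the counter and check your coverslip seating and chamber filling. Otherwise, use your repeat manual count.

If it's still unresolved, seed by whichever method your successful transfections used. Assuming those figures are totals, you have 2.7 versus 4.0 million viable cells/mL, enough to change DNA per cell noticeably. Recount after dilution, before adding complexes, and look for about 95% viability.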